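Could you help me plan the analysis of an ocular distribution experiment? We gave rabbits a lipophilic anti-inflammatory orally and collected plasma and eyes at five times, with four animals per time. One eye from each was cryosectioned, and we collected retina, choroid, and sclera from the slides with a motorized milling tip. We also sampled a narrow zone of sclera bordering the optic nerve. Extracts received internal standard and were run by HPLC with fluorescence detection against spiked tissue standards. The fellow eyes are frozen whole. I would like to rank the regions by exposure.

Start with the fellow eyes, because the ranking depends on them. Your standards never went through sectioning and milling, and they cannot show whether bound drug was fully released. Each tissue could be reading low by a different multiple, enough to reorder your list, however well the rabbits agree.

1. Hand-dissect retina, choroid, and sclera from the fellow eyes at every time point. Trim away adjoining layers, then homogenize and assay each tissue. With oral dosing, both eyes should have had similar exposure.

2. Test stability in each matrix under your actual handling conditions, and keep time at room temperature short.

3. Calculate milled concentration / homogenate concentration for every rabbit and tissue. Take the geometric mean within each tissue, with a confidence interval. This is its relative recovery, f. Do not pool tissues or adopt another compound's values.

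4. Refine these estimates by fitting both sample types together with dC/dt = k × (R × Cplasma − C). Here C is tissue concentration, k is the equilibration rate constant, and R is the tissue-to-plasma coefficient. Predict homogenates as C and milled samples as f × C.

5. Divide milled values by the appropriate f. The retina-to-choroid ratio, for example, becomes the raw ratio × f(choroid) / f(retina). Include both factors' uncertainty.

6. For the narrow zone that you cannot isolate by hand, borrow the scleral factor. Declare that assumption, and see whether other plausible factors change its rank.

7. Plot both sample types against time for each tissue, before and after scaling. A remaining systematic gap suggests that a constant factor is inadequate. If the methods agreed from the start, no scaling is needed.

8. Mark the scaled values in your report, and note that hand-dissected layers only approximate the milled areas.

If the fellow eyes prove unusable, report where drug was detected and leave the ranking unresolved.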